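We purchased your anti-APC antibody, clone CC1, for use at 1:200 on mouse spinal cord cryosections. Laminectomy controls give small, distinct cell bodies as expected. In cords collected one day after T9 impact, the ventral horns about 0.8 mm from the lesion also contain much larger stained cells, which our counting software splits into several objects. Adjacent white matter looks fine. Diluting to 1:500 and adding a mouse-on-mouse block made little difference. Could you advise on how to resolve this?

The large cells are most likely injured motor neurons, given their size and location. There are two main explanations for the signal:

- CC1 itself is probably labelling them. By a day after contusion, grey matter neurons near the lesion can become CC1-positive, while the marker remains usable in white matter and laminectomy controls.
- Damaged neurons take up mouse IgG from leaking vessels, which your secondary then detects. This can overwhelm a mouse-on-mouse block.

To distinguish these, stain adjacent injured sections with and without primary, alongside an unstained section to check autofluorescence, and image them identically.

If the cells appear with secondary alone, switch to a cross-adsorbed anti-mouse IgG2b secondary, matching CC1's isotype, and keep the block. If they persist, directly conjugated CC1 avoids detecting endogenous IgG. If they appear only with primary, further dilution or blocking is unlikely to help, so exclude them by co-staining or use rabbit anti-ASPA instead.

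Either way, we suggest returning to 1:200 and adding rabbit anti-Sox10 or anti-Olig2. Have the software detect those nuclei first, then score CC1 in a 1 to 2 µm ring around each. A size filter alone would let the split fragments through. Count grey and white matter separately, and without a lineage marker, report oligodendrocyte counts for white matter only.

Co-staining for NeuN will help confirm the cells' identity, with fluorescent Nissl as a backup, since NeuN and ChAT can fade after injury. Check a few ventral horns by hand before applying the same counting rule to both groups.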